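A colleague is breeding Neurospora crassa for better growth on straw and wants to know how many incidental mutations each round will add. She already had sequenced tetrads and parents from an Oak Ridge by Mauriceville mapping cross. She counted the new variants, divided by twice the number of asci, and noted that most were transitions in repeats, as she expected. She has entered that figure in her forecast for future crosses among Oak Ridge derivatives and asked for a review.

The forecast is probably about half what it should be. Mauriceville (FGSC2225) carries a defective rid gene and performs little repeat-induced point mutation (RIP), even with a proficient mate. Expect a few mutations per cycle in its genome and on the order of a hundred in a proficient one. The pooled spectrum looked normal because Oak Ridge would have supplied nearly all of it.

She can repair the estimate with her existing reads. She should count each 2:2 mutation once per ascus and trace it to a parent through neighboring polymorphisms. After dividing the counts in duplicates, flanks and remaining sequence by their recovery of simulated mutations, she should divide each parent's total by the number of asci.

Once she confirms clustered C-to-T or G-to-A changes in the Oak Ridge repeats, that parent's rate belongs in the forecast, unhalved. Mauriceville's should be listed apart. She should also establish competence in each breeding parent and sample several crosses, since proficient strains differ considerably. Damage to genes must be estimated by counting coding changes directly.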